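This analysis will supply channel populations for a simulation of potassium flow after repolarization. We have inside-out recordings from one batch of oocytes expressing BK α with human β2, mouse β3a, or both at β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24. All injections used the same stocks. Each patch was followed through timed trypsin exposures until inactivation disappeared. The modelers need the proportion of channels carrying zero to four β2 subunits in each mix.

The natural first move is to put the injected fractions into a binomial distribution. That would undercount β2, whose competitive advantage makes even equimolar mixes look like β2 alone, although β3a expresses well separately. A 1:4 injection may yield about half β2 instead of one fifth.

We will therefore use p = sQ2/(sQ2 + Q3), where Q2 and Q3 are injected amounts and s is one advantage shared by all mixes.

We will normalize steady current to its fully digested value, f, and fit the controls with [1 − exp(−t/τ)]^n, requiring distinct time constants and n near four. With a = exp(−t/τ2) and b = exp(−t/τ3), we will fit all ratios jointly to mixing, f = [1 − pa − (1 − p)b]^4, and then to segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4. Only s will vary.

If residuals favor mixing across ratios, the proportion with k β2 subunits will be C(4,k)p^k(1 − p)^(4 − k). If they favor segregation, we will report pure populations p and 1 − p. A better mixing fit does not prove independent assembly, so we will label that as an assumption.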